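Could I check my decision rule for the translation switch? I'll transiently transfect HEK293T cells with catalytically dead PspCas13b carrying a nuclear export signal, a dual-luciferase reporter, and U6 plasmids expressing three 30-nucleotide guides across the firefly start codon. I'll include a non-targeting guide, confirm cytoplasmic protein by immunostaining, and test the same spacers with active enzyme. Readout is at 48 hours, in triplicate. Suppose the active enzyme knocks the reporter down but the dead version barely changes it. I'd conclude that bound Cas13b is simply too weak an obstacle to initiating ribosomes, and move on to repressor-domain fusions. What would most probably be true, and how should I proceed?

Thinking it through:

The rule assumes that knockdown by the active enzyme proves the dead one occupies most reporter transcripts. However, cleavage needs only one brief encounter during a message's lifetime of hours, whereas obstruction needs nearly continuous binding while ribosomes arrive several times a minute. If only a tenth of transcripts were occupied at any moment, even a perfect block would lower output by about ten percent, while the same pool of active complexes could destroy most of the message.

Supply therefore matters. Transient transfection can produce thousands of reporter transcripts per cell, each needing its own loaded protein. Three spacers and successful cleavage make an inaccessible site or faulty guide design unlikely, and 48 hours is ample for expression. Immunostaining rules out absent protein, but it cannot show how much carries a guide.

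That is where the design looks weakest. U6 guides are made in the nucleus and have no dedicated export route, while the export signal keeps Cas13b mostly in the cytoplasm. The small amount of complex that forms could be enough for cleavage yet fall well short of covering the reporter. Ribosomes might still displace bound protein, but a scanning small subunit is generally easier to obstruct than an elongating ribosome, so the start codon is a sensible target.

The likeliest reading is too little guide-loaded Cas13b in the cytoplasm, with the strength of the obstacle still untested. Confidence in that is moderate, and a repressor fusion would probably inherit the same shortage.

Before building fusions, repeat the experiment with synthetic guides delivered to cells already expressing the dead protein, using about tenfold less reporter plasmid and the same non-targeting comparison. If firefly output falls without a matching drop in its mRNA, the block works and guide supply is the thing to engineer. Only continued failure under those conditions would make fusions the sensible next step.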